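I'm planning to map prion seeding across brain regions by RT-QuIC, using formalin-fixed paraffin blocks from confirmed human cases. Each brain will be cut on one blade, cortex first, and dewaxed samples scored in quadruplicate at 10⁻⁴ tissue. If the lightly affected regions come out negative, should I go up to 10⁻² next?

You would be relaxing the test only where you dislike the answer. That can only add positives, and without equally loaded negatives you cannot tell which are real.

Dewaxed brain will amplify at 10⁻², but in some laboratories unaffected brain reacts there too, and the cause is unsettled. Your blade could also drag cortical seeds into spared regions. The map would exaggerate the spread of disease.

First give each block a new blade for defacing and another for sampling. Next, titrate weak positives against dozens of negatives matched for region and processing. Cleanly recut anything questionable, since transferred seeds can keep reacting when random signals fade. Draw the map at the one dilution with the best separation. Keep 10⁻⁴ (1:1,000 of a 10% homogenate) as your starting point, although it comes from frontal lobe, and load more only if those negatives support it. Otherwise, confirm regions reacting only at 10⁻² or 10⁻³ by immunohistochemistry.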